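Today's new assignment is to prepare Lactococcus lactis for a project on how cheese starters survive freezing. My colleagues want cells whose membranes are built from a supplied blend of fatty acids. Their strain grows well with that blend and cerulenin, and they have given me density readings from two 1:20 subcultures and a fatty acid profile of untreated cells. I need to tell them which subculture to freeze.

I should choose the subculture by running GC/MS on fatty acid methyl esters after every transfer, continuing until native chains absent from our blend fall below our tolerance. The predicted 0.25% residue assumes that synthesis stops completely and at once, and real clearance can be much slower. Five to eight passages is a tentative guide for B. subtilis, so only my measurements can settle it for Lactococcus. Each round also needs a cerulenin culture in medium free of fatty acids. Growth there means the block failed, although no growth cannot prove replacement.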